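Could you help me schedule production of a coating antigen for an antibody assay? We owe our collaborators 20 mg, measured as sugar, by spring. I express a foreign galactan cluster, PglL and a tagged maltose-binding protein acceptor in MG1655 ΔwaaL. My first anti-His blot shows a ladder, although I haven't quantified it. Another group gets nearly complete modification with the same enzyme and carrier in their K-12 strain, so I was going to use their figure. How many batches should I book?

Measure conversion in your own strain before booking anything. Sharing an enzyme and carrier does not make the other group's figure transferable. Your host retains native O-antigen genes despite making no O-antigen, and in some systems these leave most of the carrier bare. You could fall short roughly tenfold.

Repeat the blot without saturation, subtract background, and divide the whole ladder by the sum of ladder and unmodified band. Check its identity with galactan-specific serum and a sample without PglL.

If most of the carrier is modified, proceed to a pilot purification. If little is, confirm galactan synthesis in a ligase-positive strain, then try deleting wbbH through wbbL. Retain wecA and check whether your cluster relies on any enzyme being removed. Improvement isn't assured, so run parent and mutant together with matching plasmids and induction. Should both convert poorly, investigate glycan supply and PglL expression.

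Choose the host by purified conjugate sugar per litre. Divide 20 mg by that yield and by your litres per batch, round up, and book a spare run.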